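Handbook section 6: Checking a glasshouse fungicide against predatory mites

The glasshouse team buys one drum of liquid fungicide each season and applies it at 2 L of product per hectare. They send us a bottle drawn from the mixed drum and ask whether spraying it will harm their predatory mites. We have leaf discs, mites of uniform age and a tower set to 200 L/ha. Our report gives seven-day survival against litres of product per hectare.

A hasty report could misstate every dose if it quoted grams of active ingredient on the strength of the label, since actual content can differ from the declared figure. Work reported that way needs the pack and solutions assayed. Here, however, the rates are in litres of product, and the sample comes from the very drum that will be used. The declared content enters no calculation, so prepare the doses by ordinary dilution.

1. Shake the bottle thoroughly. Material that has settled would otherwise make your portion unlike what the team sprays.

2. Calculate millilitres of product as 1000 × product rate (L/ha) × batch volume (L) ÷ deposit (L/ha). For the glasshouse rate, make 5 mL up to 0.5 L with water. Use 2.5 mL and 10 mL for half and double rates, which show how survival changes around the working dose.

3. Mix on the day and stir while loading, so that each leaf disc receives a uniform mixture.

4. Promptly weigh a sprayed blank disc of known mass before, during and after the run. Expect 2 µL/cm², or about 2 mg/cm², and adjust the tower if needed. Drift in output changes how much product reaches the leaves.

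5. Spray the water controls first, then work upwards through the rates to limit carryover. Treat several leaf discs per rate so that variation can be estimated.

6. Let the leaves dry, add equal numbers of mites and hold all treatments under the same conditions. Count survivors on day seven and compare them with the controls, which show losses due to handling.

7. Report survival against litres of product per hectare, and record the drum's lot number. This ties the answer to the material and units that the team actually uses.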